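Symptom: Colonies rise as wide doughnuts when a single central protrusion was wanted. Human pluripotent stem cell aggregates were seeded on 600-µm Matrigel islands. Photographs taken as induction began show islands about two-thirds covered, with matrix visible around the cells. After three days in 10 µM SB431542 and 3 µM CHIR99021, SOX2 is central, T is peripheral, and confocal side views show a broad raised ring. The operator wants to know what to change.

The usual response is to use smaller islands, and its one weakness is that it ignores how full the islands were at induction. That matters when treatment begins at confluence. Such colonies mostly become domes, usually with correct SOX2 and T domains, and changing the diameter would leave that cause in place.

Here the photographs show about two-thirds coverage with exposed matrix, so the timing was suitable. The side views also show rings instead of colony-wide domes. Go ahead and change the diameter, because doughnuts are expected at 500–700 µm.

Remedy: Switch to islands of 200–350 µm. Start treatment at the same coverage as before, keep both drug concentrations, and replace the medium daily. On day three, confirm in side views that a localized protrusion rises from a flat base. Radial marker patterning occurs at both sizes, so it will not reveal whether the change worked.

The present batch is still usable. Doughnuts yield polarized organoids, although with a larger ventral share, so keep them if that composition suits the experiment.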